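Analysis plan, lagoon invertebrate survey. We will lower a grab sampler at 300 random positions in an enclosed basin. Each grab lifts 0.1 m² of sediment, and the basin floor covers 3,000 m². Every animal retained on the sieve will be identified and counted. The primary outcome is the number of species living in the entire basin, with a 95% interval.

Uncertainty will be computed from the observed counts and the area actually grabbed. Fisher's classical species-count variance will not be used, because it levels off at α ln 2 however little is sampled. At our 1% coverage, the real standard error would be roughly three to five times larger, even with perfectly logseries abundances.

With s species, n animals, a = 30 m² and A = 3,000 m², we will solve s = α ln(1 + n/α) for the diversity parameter α and set ω = aα/n. Basin richness is S = α ln(1 + A/ω). Taking U = S − s, x = a/(a + ω) and X = A/(A + ω), we will calculate

Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x)

and report S ± 1.96√Var(S).

Logseries fit will be assessed by chi-squared test. The result will be labelled conditional on that model, since the interval omits model error and patchiness, and field validation reaches only to twice the sampled area.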